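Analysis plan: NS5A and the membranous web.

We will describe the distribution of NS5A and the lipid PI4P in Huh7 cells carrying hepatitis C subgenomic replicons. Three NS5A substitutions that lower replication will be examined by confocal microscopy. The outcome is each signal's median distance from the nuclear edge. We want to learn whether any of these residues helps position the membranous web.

Each substitution will be compared with wild type and two mutants from a separate region that have equal RNA replication defects. Matching of replicon RNA and NS5A at fixation is required, because wild type alone cannot separate a residue's role from general impairment.

P315A is a candidate control. In at least one isolate it leaves NS5A dispersed, whereas the comparably weakened S225A draws it around the nucleus. Both reduce PI4P staining, but only S225A makes that staining perinuclear. Distance and intensity will therefore be separate outcomes, scored by a blinded observer in randomly selected cells. Distances will be compared at similar total NS5A staining.

NS3-5B plasmid data will be secondary, as some mutants cluster in that format without doing so in replicons. Published localizations conflict between groups, so we will verify positive and negative plasmid findings in our replicating cells.

A shifted control will prompt another control and a plasmid comparison with wild type. We will assign a positioning defect only to substitutions that shift across independent repeats while their matched controls stay dispersed.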